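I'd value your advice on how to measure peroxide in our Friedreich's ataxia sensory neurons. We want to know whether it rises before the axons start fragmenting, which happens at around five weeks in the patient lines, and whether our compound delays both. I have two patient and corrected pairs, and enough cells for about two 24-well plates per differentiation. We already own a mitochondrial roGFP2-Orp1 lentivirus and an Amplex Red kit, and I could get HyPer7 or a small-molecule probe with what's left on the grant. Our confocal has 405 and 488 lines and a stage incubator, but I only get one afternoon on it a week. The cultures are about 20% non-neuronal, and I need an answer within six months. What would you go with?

I'd use the mitochondrial roGFP2-Orp1 you already own. It suits your 405 and 488 lines, is ratiometric and largely insensitive to pH, and lets you follow the same cultures weekly while picking out neurons by morphology. Amplex Red only sees peroxide released by the whole well, including your non-neuronal cells, and small-molecule probes are poorly suited to repeated measurements.

Use glass-bottomed plates, one per isogenic pair, with patient and corrected cells on vehicle or compound. Four wells per condition leaves eight for calibration and an untransduced control for each condition. Transduce soon after plating at the lowest dose giving a clear signal, start the compound before any damage appears, and image from week two to week seven so that you can see a delay. A short pilot and three overlapping differentiations should fit into six months.

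Excite sequentially at 405 and 488 nm, collect at about 500 to 550 nm, and keep the settings fixed. Three fields per well in phenol red-free medium should be manageable in an afternoon. Measure background-subtracted 405/488 ratios separately in cell bodies and axons, and score fragmentation blind in transmitted light, since fragmented mitochondria can look like broken axons. Score the untransduced wells too, because the sensor consumes some peroxide and might protect patient axons. The effect may be negligible, but if onset consistently differs, judge the compound's effect on fragmentation in sensor-free wells. Each session, treat a spare well with about 0.5 mM diamide, wash, then add 5 to 10 mM DTT to define the oxidised and reduced limits. These treatments are terminal, so spread those wells across the weeks.

In the pilot, check that 10 to 50 µM peroxide shifts the ratio. Buy mitochondrial HyPer7 if that response is weak or the first run shows no genotype difference, as it detects smaller rises with the same lasers. Both sensors also reflect reducing capacity, so increased oxidation could mean more production or poorer clearance.

Keep the interval between feeding and imaging constant, because fresh B27 antioxidants can mask a difference. I'd also stay with your current supplements, since removing antioxidants could move your five-week onset.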